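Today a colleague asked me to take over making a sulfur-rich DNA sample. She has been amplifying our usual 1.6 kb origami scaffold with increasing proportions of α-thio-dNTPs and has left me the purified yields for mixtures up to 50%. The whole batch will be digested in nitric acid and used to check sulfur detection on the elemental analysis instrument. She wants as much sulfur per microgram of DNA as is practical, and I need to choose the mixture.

I'll take the highest proportion that yields enough clean DNA. I would hold back to 15–20% if this strand had to become a serum-resistant wireframe, because heavier substitution spoils folding before it stops PCR. This batch goes into acid, so folding never matters.

If the 50% yield suffices, I'll use 100 µM normal and 100 µM α-thio-dNTP for each base and pool reactions. I'll remove free nucleotides and sulfate thoroughly, since both contribute sulfur. The sulfur content will need measuring, because the mixture's percentage does not establish incorporation.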